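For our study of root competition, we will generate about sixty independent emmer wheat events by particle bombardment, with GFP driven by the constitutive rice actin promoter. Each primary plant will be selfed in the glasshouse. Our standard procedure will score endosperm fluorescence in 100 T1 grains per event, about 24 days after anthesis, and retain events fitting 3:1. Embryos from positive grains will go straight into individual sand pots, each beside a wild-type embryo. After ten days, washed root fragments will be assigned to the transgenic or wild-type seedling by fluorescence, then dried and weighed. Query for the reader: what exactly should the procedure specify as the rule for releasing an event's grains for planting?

A 3:1 screen identifies events that transmit one expressing locus. It serves as a release test when the insert is simple, expression is stable, and the tissue scored represents the tissue used. Here the score comes from developing endosperm, while the measurement depends on fluorescence in every root fragment of a seedling.

The genetics are adequate. Embryo and endosperm inherit matching parental alleles, so a positive grain should contain a transgenic embryo despite endosperm triploidy. One hundred grains readily separate 3:1 from 15:1. Positives will include both homozygotes and hemizygotes, which is harmless for identification provided that one dose is visible.

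The correspondence between tissues is less secure. The rice actin promoter is normally active in roots, but bombardment often inserts multiple, rearranged copies at a single locus. Such a locus can segregate perfectly and express in endosperm while being weak, patchy or silenced in roots. Across sixty independent insertions, the promoter's constitutive label cannot guarantee the behaviour of each.

That failure would be invisible at harvest. Every dark transgenic fragment would be subtracted from its own plant and added to the wild type, imitating a competitive disadvantage. Root expression must therefore be established where ownership is known. Siblings grown alone provide this, and a dozen will almost certainly include hemizygotes. Scoring them after washing also accounts for signal loss and autofluorescence. The delay means that experimental embryos must come from later spikes.

Release an event only if it fits 3:1 and passes a root test: twelve embryos from positive grains, grown alone in sand for ten days, must all yield washed fragments distinguishable throughout from wild-type roots when scored blind. Then plant positive grains from later spikes. Root silencing is a credible risk of unknown frequency, and this rule should exclude most affected events.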